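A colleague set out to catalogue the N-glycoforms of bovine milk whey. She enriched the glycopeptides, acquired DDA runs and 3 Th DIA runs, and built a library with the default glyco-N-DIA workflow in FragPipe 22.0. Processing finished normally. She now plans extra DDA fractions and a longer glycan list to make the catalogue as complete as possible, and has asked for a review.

Neither addition can complete her library, because that workflow exports only glycans with UniMod identifiers. Nearly half her identifications could disappear. She should search the DIA files directly in Byonic, deriving precursor mass and charge from MS1, at a 1% false discovery rate. Expect DIA-Umpire with MSFragger to reach about a quarter of that depth, and MSFragger reading DIA as DDA to find almost nothing. These expectations rest on limited plasma evidence, so she should count her peptide-glycan pairs before and after export and verify key glycans through their Y ions.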